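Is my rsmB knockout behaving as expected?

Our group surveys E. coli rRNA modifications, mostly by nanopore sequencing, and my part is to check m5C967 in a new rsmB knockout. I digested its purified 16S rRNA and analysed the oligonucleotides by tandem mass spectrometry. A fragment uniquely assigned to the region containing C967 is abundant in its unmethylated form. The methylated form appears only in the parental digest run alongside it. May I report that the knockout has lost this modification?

Most people would compare the methylated and unmethylated fragment peaks between strains and report a loss, and that is the right approach here. Extract both ion chromatograms for each strain, confirm that fragmentation places the parent's methyl group on C967, and state that methylation in the knockout is below your detection limit. Restoring rsmB would tie the change firmly to the gene.

C967 causes trouble when the evidence is an absent nanopore call. ELIGOS on RNA002 reads normally overlooks this position even in wild type, so a blank in a mutant says nothing. Experience differs among groups, and your colleagues should test that on their own wild-type reads before interpreting such a blank.

Your evidence comes from fragment masses. A methyl group adds about 14 daltons whether or not it upsets a basecaller, and your parental digest shows that the assay sees it at this very position. You have also observed the unmethylated fragment directly. There is no reason to label the site undetermined, so write up the loss.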